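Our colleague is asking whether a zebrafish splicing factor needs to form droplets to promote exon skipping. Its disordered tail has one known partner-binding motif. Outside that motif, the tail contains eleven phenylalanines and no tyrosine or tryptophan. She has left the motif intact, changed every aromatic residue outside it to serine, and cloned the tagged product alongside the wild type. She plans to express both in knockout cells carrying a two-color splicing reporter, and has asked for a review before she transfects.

Go ahead with the mutant as built. Replacing all aromatics causes trouble when a region contains several types, because one type may drive condensation while another does a separate job. In TDP43, for instance, two tryptophans outside the conserved helix support splicing even though droplets form without them, so removing them along with the phenylalanines makes condensation look necessary. Her tail has only phenylalanines outside the motif. Her construct is already a substitution of a single type, and there are no rarer aromatics to spare or test separately.

The work can proceed in the usual order.

1. Image the mutant and wild type in knockout cells, comparing nuclei with matched protein concentrations. If the foci are too small to score, screen versions with a fluorescent protein in place of the RNA-binding domains.

2. Confirm the behavior with purified full-length protein at concentrations up to and above the nuclear level. Test with and without RNA, which can restore some condensation.

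3. For each cell, divide the skipping-dependent reporter signal by the constitutive signal, and plot the ratio against tagged protein abundance. Run wild type, a tail deletion and an RNA-binding deletion alongside the mutant so that a partial defect can be placed on a scale.

4. Measure endogenous target exons in stable lines with near-physiological expression, since a reporter and native transcripts can give different verdicts.

If the mutant stays dispersed and still splices, that argues against a need for visible condensation in these cells, although submicroscopic assemblies and modest effects on efficiency remain possible. If it loses both properties, she should report the result as ambiguous, as for any inactive mutant, because the phenylalanines could themselves have another job. Neither possibility calls for changing the construct before she starts.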